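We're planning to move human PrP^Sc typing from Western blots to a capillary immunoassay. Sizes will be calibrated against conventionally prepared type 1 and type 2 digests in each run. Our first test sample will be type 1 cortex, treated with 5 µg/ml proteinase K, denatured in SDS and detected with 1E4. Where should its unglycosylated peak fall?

The usual worry is that capillaries and gels report different sizes, but your calibrators handle that. What remains is that you're identifying one member of a family of fragments by migration alone, and unlike things can arrive together. Ribosome researchers face this when a particle from vancomycin-treated bacteria, possibly a product of lysis, sediments alongside true assembly intermediates.

I suspect your peak may sit with the type 2 calibrator, making the instrument seem to mistype. On blots, admittedly from few brains, type 1 and protease-sensitive abnormal PrP can both read 19 kDa with 1E4 at 5–10 µg/ml, probably because it favors a short, easily digested fragment.

Assign no type at that dose. To see whether capillaries behave similarly, run 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, treating both reference types and non-CJD brain identically. The type 1 peak should dominate above 25 µg/ml. Use the peak that persists where those controls read correctly.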